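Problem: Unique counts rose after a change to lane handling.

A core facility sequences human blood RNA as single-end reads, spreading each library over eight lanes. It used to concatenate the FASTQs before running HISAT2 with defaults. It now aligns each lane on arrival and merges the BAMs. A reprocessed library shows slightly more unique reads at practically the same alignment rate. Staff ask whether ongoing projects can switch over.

Explanation: Eight lane jobs are eight independent chunks, each building its own set of learned splice sites. The main effect of those sites is probably to offer additional locations for a read, rather than to choose among existing ones. With fewer sites available, some reads lose their competing location and are reported as unique. The alignment rate cannot reveal this, and the gain is no evidence of better mapping.

Expected size: For single-end data split eight ways, allow for about half a percent more unique reads and a few percent fewer secondary alignments. Paired-end shifts tend to be two to three times as large. Support for these sizes is limited, so measure your own.

Check: Using the concatenated run as the unsplit baseline, work out 100 × (merged − unsplit) / unsplit for both metrics. Seek another cause if the signs are reversed or the changes are much bigger.

Resolution: Finish each project with the lane handling it started with. For speed, give one process more threads instead of launching more processes.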